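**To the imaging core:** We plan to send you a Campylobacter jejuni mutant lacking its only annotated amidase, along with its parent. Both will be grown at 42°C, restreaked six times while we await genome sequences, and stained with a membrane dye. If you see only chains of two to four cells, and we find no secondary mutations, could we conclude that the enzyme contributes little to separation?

**Reply:** Your schedule puts many generations between making the defect and observing it. Living things can adjust over such an interval, so the measurement reflects both the injury and any recovery.

Here, six restreaks are enough. This mutant can grow much better and lose its longest chains within about five passages, without any suppressor showing in its genome. Nobody knows why. Short chains could therefore lead you to dismiss a major separation enzyme.

Please freeze several independent mutants at isolation, tiny or sticky colonies included, and send those with their sixth-passage descendants and the parent. We will compare full chain-length distributions after minimal regrowth. If they differ, report both and take the earliest as your best estimate. With late cultures alone, you could describe only a passaged strain whose initial defect may have been greater.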